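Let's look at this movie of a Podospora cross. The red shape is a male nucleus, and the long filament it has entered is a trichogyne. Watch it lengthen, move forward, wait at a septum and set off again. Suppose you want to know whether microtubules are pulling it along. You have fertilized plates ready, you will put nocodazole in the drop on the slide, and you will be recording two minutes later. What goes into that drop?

You will probably need about 350 micromolar, seven times what a yeast biologist would suggest. In this fungus, half that amount can still leave bundles standing. So if you use fifty and the nucleus carries on, what have you learned? Very little, because its tracks may still be there.

Start with the stock. Ten milligrams per milliliter in DMSO is 33 millimolar, and 10.5 microliters of that in a final milliliter gets you to 350. That brings roughly 1.1 percent DMSO, so your control gets that too. Mix it at the last moment and watch for crystals.

Now, don't take my number on trust. It has little evidence behind it, and other groups have had mixed outcomes. Take females with green tubulin, step up about twofold from 30 to 350, and inspect the trichogynes at two minutes. You want the smallest dose at which the bundles have vanished.

Only then do you follow the red nuclei, with the green channel on. Watch entire movies, so that you don't mistake a pause for arrest. And if they do stop, wash the drug out and see whether they restart, since poisoned cells stop too.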